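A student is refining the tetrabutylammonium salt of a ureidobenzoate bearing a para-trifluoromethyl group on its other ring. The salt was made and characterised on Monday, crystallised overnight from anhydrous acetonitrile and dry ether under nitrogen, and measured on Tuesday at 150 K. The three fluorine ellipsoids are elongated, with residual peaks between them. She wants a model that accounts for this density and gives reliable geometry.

A hasty model with one orientation would give inflated ellipsoids and artificially short C–F bonds. Diffraction averages over many unit cells, and CF₃ turns easily about its bond to the ring. If a fraction p adopts orientation A and the remainder adopts B, the observed density is ρ = pρ(A) + (1 − p)ρ(B). Three fluorine sites therefore take occupancy p, and three take 1 − p.

This derivation assumes that the group is still CF₃. In basic salts with NH para to it, weeks in aqueous ethanol can convert it to COOH, which would call for a carboxyl check and mass spectrometry of the liquor. Here, fresh material crystallised overnight in dry solvent, so that exposure never occurred and the usual treatment applies.

She should place the second orientation on the residual peaks and refine p. Because rotation preserves shape, she can restrain the C–F distances to be similar, near 1.33 Å, and likewise the F···F distances within each orientation. With mild displacement restraints, she should then look for sensible ellipsoids and a flat difference map.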